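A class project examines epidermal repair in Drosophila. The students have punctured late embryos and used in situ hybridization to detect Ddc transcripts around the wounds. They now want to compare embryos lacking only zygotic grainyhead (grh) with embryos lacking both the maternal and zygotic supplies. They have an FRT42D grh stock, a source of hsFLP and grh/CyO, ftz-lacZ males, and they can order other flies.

Question 1. Why will ordering the standard 2R ovoD stock not provide the mothers?

That chromosome is lethal over grh alleles, probably because ovoD landed in grh, although the site has not been mapped. Crossing the balanced stocks without heat shock reveals the problem. Non-balancer daughters should make up a sixth of the adults, but expect virtually none.

Question 2. How should the students remove the maternal supply?

They should generate hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae and warm them to 37°C for one to two hours on each of two consecutive days. After crossing the emerging virgins to their males, which lack GFP, they should hand-sort young embryos and age the GFP-negative ones for wounding. Any germline retaining GFP deposits it in every egg, so the negative minority derives from mutant clones.

Question 3. Does a sorted embryo without lacZ stripes also lack zygotic grh?

It may not, since ftz-lacZ can go undetected when maternal grh is absent. The students should stain some sorted embryos at a stage when stripes are normally clear. If far fewer than half are striped, they must validate a different marker or record zygotic genotype as undetermined.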